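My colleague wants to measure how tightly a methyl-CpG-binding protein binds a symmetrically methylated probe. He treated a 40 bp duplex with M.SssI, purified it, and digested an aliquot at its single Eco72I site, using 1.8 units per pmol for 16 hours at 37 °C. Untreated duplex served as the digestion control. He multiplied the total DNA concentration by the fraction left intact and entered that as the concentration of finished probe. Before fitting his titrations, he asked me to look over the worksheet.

The probe concentration needs revisiting before it goes into an affinity fit. An unfinished methylation reaction can leave duplexes modified on only one strand. Under his conditions, Eco72I cuts very roughly half of these, with partial cutting in either orientation. The rest sit in the band he counted as finished probe, and the protein may bind them differently.

Nor can he assume that everything cut was unmethylated. A lone methyl group gives only partial protection even beside the scissile bond, and unit arithmetic cannot establish otherwise. A half-cut lane could mean half the probe is finished, or that all of it is hemimethylated and none is finished.

I recommended these steps:

1. Anneal synthetic versions of the probe with neither strand, only the top, only the bottom, and both strands methylated.
2. Verify that the digest consumes the unmethylated version and leaves the fully methylated one essentially whole, adjusting it if necessary.
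3. Determine h, the fraction cleaved in the singly methylated versions. This matters most, since one half is only a thinly supported gel estimate. Use 20% polyacrylamide with 8 M urea, adding a native gel to distinguish double-strand cuts from nicks.
4. Digest the probe identically and measure its cut fraction, C. Approximately, C = N + hH, with N unmethylated and H hemimethylated. The finished fraction lies between 1 − C/h, or zero if that is negative, and 1 − C. His worksheet uses the most optimistic end.
5. Confirm that MspJI cuts the treated probe and spares untreated DNA. This shows that methylation is present without proving symmetry.

For illustration, C = 0.2 with h = 0.5 would allow anywhere from 60% to 80% finished probe. If his range is wide enough to affect the affinity he reports, he should remethylate and retest, or titrate the synthetic fully methylated duplex.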